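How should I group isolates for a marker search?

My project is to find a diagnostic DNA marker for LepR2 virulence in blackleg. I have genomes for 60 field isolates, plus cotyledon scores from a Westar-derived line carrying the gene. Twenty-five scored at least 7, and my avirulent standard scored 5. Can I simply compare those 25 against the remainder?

Fix the phenotypes first, or your marker may track the wrong trait. LepR2 can act so feebly in Westar material that isolates it recognises still cause severe lesions. Some are affected far more than others, so one restrained standard offers no guarantee.

Treat the 25 as unknown and reinoculate them onto Topas-LepR2, calibrated with several avirulent standards and a virulent one. Include ordinary Topas, which should exceed about 8 by day 14. Isolates causing similar disease on both belong in your virulent group. Move those clearly restricted by Topas-LepR2 into the avirulent group.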